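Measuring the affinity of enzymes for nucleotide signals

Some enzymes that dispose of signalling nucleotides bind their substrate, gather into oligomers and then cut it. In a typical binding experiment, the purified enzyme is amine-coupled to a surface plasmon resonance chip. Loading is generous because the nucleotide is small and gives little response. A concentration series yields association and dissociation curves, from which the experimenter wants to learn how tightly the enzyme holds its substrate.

The essential precaution is to reduce the loading until the fitted KD stops changing. Closely packed subunits can form active enzyme on the chip, and the fit counts the escape of cleavage products as dissociation. The KD is inflated by roughly 1 + f × kcat/koff, where f is the fraction of bound ligand in active oligomers. Although enclosing the ligand between subunits might be expected to strengthen binding, a tight binder can appear tens of times weaker than it is.

1. Obtain a non-cleavable analogue, and verify by HPLC that it survives incubation with the enzyme. A fully 2′-fluoro version is appropriate when the ribose 2′-OH is the nucleophile.
2. Make about six surfaces from twofold protein dilutions spanning 1 µM to 30 nM. Confirm that each should give a measurable response, using Rmax = immobilised RU × ligand mass/protein mass.
3. Inject each ligand over every surface. For nanomolar affinities, begin with single-cycle kinetics in threefold steps from 0.1 to 200 nM, allowing 120 s per injection and 600 s for dissociation.
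4. Fit a 1:1 model and plot KD against immobilised RU. A native KD that drops on sparser surfaces, beside a constant analogue KD, indicates turnover. If the analogue also shifts, investigate avidity or mass transport.
5. Report the native low-density plateau, checking that the analogue agrees. If no plateau is reached, give an upper bound and use the analogue as a surrogate, noting that its modification may affect binding.
6. Confirm the value with protein tethered by a single biotin on the stacking face opposite the pocket, which should hinder assembly.

Use the analogue to compare mutants, and regard values for cleavable intermediates as apparent. Dilution cannot prevent cleavage by active monomers or permanent dimers, while proteins that leave their ligand intact have no such bias. The supporting evidence is narrow and on-chip cleavage is inferred, so measure the effect for each enzyme instead of applying a fixed correction.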